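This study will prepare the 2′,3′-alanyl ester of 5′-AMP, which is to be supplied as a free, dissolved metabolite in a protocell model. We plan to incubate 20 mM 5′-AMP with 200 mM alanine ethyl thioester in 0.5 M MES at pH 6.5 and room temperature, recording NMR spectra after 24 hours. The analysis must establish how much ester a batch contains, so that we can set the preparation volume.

Yield will be measured directly on 5′-AMP. We will verify the pH after mixing, integrate a corresponding resolved proton in the 2′-ester, the 3′-ester and the unreacted nucleotide, and divide the summed ester integrals by the total for all nucleotide species. That fraction multiplied by 20 mM gives the ester concentration.

Conversion is expected to be low, since a 5′-phosphate monoester strongly suppresses aminoacylation of the diol under these conditions. This misleads when AMP represents the end of an RNA chain, which reacts well. For that purpose one uses plain adenosine and, because laboratories differ in their results, checks it beside AMP and a short duplex.

Here, however, the ester of free AMP is itself the product we want. Any effect of the phosphate belongs to the real preparation, and an adenosine yield would describe a compound that we will not be supplying. No substitute or correction is needed. We will keep 5′-AMP and set the batch volume by dividing the amount of ester required by its measured concentration.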